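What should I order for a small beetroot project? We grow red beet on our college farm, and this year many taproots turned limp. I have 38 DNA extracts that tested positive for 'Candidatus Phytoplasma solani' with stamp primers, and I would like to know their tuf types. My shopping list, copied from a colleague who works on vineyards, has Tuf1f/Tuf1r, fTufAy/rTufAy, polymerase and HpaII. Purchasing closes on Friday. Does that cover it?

**Best answer:** Add three primers, fusAF1, fusAF2 and tufBR1, and the enzyme TaiI.

The primers matter most. Your colleague's assay can lose around half of infected sugar beets, and red beet may fare considerably worse. Try it first, but if a lane lacks a convincing band near 940 bp, go back to that root's DNA and amplify with fusAF1/tufBR1. Use the product as template for a semi-nested round with fusAF2/tufBR1. You can expect to get most of the missing samples back. A gradient on positive DNA will give you annealing temperatures.

TaiI is there because tuf-d can be the dominant type in beet, and with only HpaII you would label it tuf-b. Split each product between HpaII at 37°C and TaiI at 65°C, then use 8% polyacrylamide. The two PCR systems make products of different lengths, so prepare tuf-a, tuf-b and tuf-d references with each.

Evidence for red beet is sparse, and the reason for the failures is unknown. If you are tempted to use only the extra primers, try both systems on a handful of your extracts first.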